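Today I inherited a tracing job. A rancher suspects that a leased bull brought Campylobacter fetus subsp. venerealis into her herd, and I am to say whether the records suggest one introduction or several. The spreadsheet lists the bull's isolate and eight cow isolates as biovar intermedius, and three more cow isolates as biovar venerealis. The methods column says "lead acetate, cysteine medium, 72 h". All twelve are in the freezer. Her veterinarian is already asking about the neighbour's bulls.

These labels arise when someone looks at a paper strip on day three and writes intermedius if H₂S has blackened it, or venerealis if it has not. But something like one in five intermedius isolates is still negative at that point. My entire case for a second source is therefore three white strips that could belong to slow producers.

How doubtful are they? Barring false positives, a negative is intermedius with probability pm/(pm + 1 − p), where p is the local intermedius fraction and m is the miss rate. If I suppose p is 0.85 and m is 0.2, it is about a coin toss. I need to retype before tracing anything.

First, I will confirm that all twelve carry nahE and ISCfe1, using ISC2 primers rather than trusting any glycine result. A stray subspecies *fetus* could also blacken a strip.

Next, I will set up fresh cysteine cultures with strips, sealed and microaerobic at 37 °C. Known strains of each biovar will go in too, plus uninoculated medium to help expose contamination.

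Then comes the essential part. I will read at 72 hours, leave the negatives pending however well they grow, and read again at five days. Blackening at either point makes an isolate intermedius, and most of the slow ones should have declared themselves by then.

Anything still white goes to L-cysteine transporter PCR, where 714 bp means intermedius and 310 bp means venerealis. If PCR says intermedius, I will follow it, report both findings and consider sequencing the transporter. Without PCR, I can only write presumptive venerealis. Since the five-day reading rests on little evidence, running PCR on all twelve is a cheap check.

My report will give methods and incubation times. If the three become intermedius, biovar offers no support for a second introduction, although a match cannot prove that the bull was the source. If any is confirmed as venerealis, another source deserves investigation. Meanwhile, the veterinarian should manage all twelve animals as infected.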